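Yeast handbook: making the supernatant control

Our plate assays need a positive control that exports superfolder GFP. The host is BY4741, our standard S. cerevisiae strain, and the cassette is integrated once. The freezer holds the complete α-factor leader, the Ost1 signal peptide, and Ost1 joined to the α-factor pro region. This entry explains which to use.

1. **Join Ost1 straight to GFP, keeping signal peptidase cleavage intact.** Leave out the pro region, Kex2 site and spacer. For this cargo, the pro region chiefly rescues posttranslational entry into the endoplasmic reticulum (ER), which cotranslational Ost1 makes unnecessary. Combining them hastens ER exit but lowers yield here, as Vps10 sends more to the vacuole.
2. **Blot medium and cells alongside the other two leaders.** Rankings differ between labs, so verify both amount and product size at your intended expression level.
3. **Look at the cells before redesigning.** Cytosolic signal shows failed import, while vacuolar signal, confirmed with FM 4-64, shows diversion. ER signal is compatible with good secretion.
4. **If vacuoles glow, consider deleting Vps10 domain 1.** This largely spares hydrolase sorting, but check that carboxypeptidase Y remains intracellular.
5. **Choose afresh when the host or cargo changes.** The combined leader suits this GFP in Pichia pastoris. Any other protein, fluorescent or not, needs all three leaders tested for yield and cleavage.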